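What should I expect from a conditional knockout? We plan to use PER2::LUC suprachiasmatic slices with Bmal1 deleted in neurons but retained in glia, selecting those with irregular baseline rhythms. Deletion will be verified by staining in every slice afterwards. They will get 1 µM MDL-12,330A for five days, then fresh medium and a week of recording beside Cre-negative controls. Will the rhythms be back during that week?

Most people would ask about incomplete deletion, but your staining will identify affected slices.

I would look instead at the expectation that a damaged oscillator will restart under the same conditions as a whole one. Recovery belongs to the tissue as well as to the drug, so controls can resume on schedule while altered tissue stays quiet, though still capable of cycling.

Your Cre-negative slices should come back promptly. The conditional slices may not, and if you stopped there, you might decide that neuronal Bmal1 is essential for ever recovering from cAMP suppression.

My reason is that slices lacking Bmal1 in all cells usually remain arrhythmic after one washout of prolonged MDL-12,330A, yet restart after a second. The evidence is slim and the cause unknown. Your slices retain glial clocks, which might make a difference, so I can offer only a suspicion for them.

To settle it, record for three to seven days after the first change. Then lift the inserts into new dishes with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin, and record for at least another week before fixing anything. Give control and vehicle slices the same transfers. Compare repeated peaks with each slice's own baseline, and report how many recover after the first change and how many only after the second.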